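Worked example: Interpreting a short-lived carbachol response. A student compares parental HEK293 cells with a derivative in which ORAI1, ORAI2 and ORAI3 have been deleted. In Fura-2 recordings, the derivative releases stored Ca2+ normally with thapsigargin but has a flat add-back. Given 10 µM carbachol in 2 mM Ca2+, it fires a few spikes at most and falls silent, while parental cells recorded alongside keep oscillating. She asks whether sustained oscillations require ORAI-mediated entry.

She can conclude that they do under these conditions. A flat add-back is misleading when functional channels may remain, as they can in cells expressing a dominant-negative pore mutant. Influx below Fura-2's detection limit is then thought to keep stores supplied. This would explain why ORAI1-E106Q can leave HEK293 cells spiking, even though it largely silences HSG salivary cells. Such mutants must be compared with a zero-entry control during agonist stimulation.

Here all three ORAI genes are deleted. There are no native subunits left to form conducting channels, so her line is already the zero-entry reference. The straightforward reading holds: the opening spikes draw on stored Ca2+, and the response ends because losses are not replaced. She needs no additional test for residual ORAI entry.

She should proceed to the ordinary analysis, showing representative traces and reporting the oscillating, plateau and nonresponding fractions for each coverslip, together with frequency among oscillators. Her conclusion should name the cell line, the carbachol dose and the external Ca2+ concentration.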